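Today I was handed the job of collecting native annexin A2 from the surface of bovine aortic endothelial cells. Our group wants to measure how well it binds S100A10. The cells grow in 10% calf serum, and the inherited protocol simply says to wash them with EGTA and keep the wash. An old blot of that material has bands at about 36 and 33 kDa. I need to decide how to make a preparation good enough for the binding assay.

S100A10 binds the N-terminus, which is the end that the 33 kDa form has probably lost. Adding inhibitors to the wash would be too late for protein cut during culture. My instinct is to put a plasmin inhibitor in the medium, but serum can also carry chymotrypsin-like activity, and that may do most of the clipping. The two products nearly overlap on a gel, and stopping one enzyme leaves the protein open to the other. I need to block both.

First I will remove the old surface pool with 10 mM EGTA in Hank's solution lacking calcium and magnesium, for 20 minutes at 4°C. The cells will go straight back into their normal medium with 30 µM chymostatin plus 0.66 µM α2-antiplasmin, for no more than 24 hours. Chymostatin does not last in water, so I will add it fresh.

Before scaling up, I want untreated wells and wells with each inhibitor alone, plus a matching unstripped set, where plasmin's part may be less obvious. I will elute with EGTA, separate the 30–36 kDa region carefully, and blot with a C-terminal antibody that recognizes the bovine protein. Lysate from stripped cells will show where intact protein runs. If a lower band merely moves or tightens, I will suspect continued cutting. I will accept only an eluate with almost nothing under 36 kDa.

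I will also check our serum and any supplement against a chromogenic chymotrypsin substrate, since even a little activity could matter. Blocking plasmin can send more annexin A2 into the medium on membranes, so I will spin the medium at 2,000×g for 5 minutes, spin that supernatant at 17,000×g for 30 minutes, and blot the pellet.

The support for this is only qualitative, from a single endothelial line, and the second enzyme's identity and serum origin are unproven. My pilot must show whether it holds for these cells and this serum lot.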